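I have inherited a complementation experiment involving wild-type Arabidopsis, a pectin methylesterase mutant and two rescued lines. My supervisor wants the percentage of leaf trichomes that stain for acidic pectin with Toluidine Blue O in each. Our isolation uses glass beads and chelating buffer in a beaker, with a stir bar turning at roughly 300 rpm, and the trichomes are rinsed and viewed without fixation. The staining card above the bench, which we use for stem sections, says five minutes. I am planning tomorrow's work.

The stir bar is what decides my timing. Five minutes would do for vortexed trichomes, but most stirred ones would still be clear or faint, even with pectin in their walls. They probably suffer less injury and so admit dye more slowly. Following the card, I could mistake a fragile line for a rescued one.

I will allow an hour instead. After stirring all four lines identically, I will put 20 µL of each suspension with 20 µL of 0.02% aqueous dye in capped tubes and leave them in a dark drawer at room temperature.

Support for exactly 60 minutes is thin, so I will first sample at 5, 30, 60 and 120 minutes and choose one time at which all four have plateaued. A vortexed aliquot will show whether the dye works.

My percentage will be pink-purple whole trichomes divided by all trichomes examined, times 100. Skipping clear cells or scoring only broken ends risks measuring damage. If plenty remain pale, I will stain longer before suspecting the chelator or the genotype.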